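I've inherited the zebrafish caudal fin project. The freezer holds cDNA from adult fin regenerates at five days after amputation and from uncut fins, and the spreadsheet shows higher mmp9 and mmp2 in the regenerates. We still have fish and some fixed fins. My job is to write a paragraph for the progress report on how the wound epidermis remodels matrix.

Can I actually say epidermis? These were whole fin pieces, and fish erythrocytes are nucleated. In adult newts, such cells express metalloproteases and growth factors and pile up in the regenerate's vessels. If that happens in fins, extra blood could lift both transcripts without any epidermal response. Support rests on a single newt species and findings elsewhere are mixed, so I need to test it in our fish.

I'll put whole blood on the same plate as cut and uncut fin. If either gene amplifies, I'll isolate erythrocytes with a separation suited to their size, confirm purity by microscopy, and assay them with no-reverse-transcriptase controls. Purity matters because leukocytes also make metalloproteases.

The assignment itself needs in situ hybridization on day-five sections. I'll mark vessel walls and erythrocytes, use negative controls to judge autofluorescence, and see whether the signal sits in epidermis, inside vessels or elsewhere.

For now, my paragraph will report enrichment in whole regenerates, with accumulated erythrocytes and resident cells both listed as candidates.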